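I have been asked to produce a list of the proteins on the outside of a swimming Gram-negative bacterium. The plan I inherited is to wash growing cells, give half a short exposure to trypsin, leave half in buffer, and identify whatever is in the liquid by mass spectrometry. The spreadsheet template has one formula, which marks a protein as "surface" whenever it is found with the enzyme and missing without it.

That formula needs secretion to contribute equally to both halves, and I cannot count on it. Briefly incubated, washed cells may give detectable FlgM, a soluble exported protein, only when trypsin is present. Damaged flagella might export more, trypsin might free cell-associated protein, or peptides might survive filtration better. Nobody has settled which.

So my most important job is to label hits as anchored, secreted or cytoplasmic before I compare tubes. Secreted proteins seen only with enzyme will be reported as showing protease-dependent recovery, and they will stay off the surface list.

I will start with mid-log cells and 2 µg/mL trypsin for 15 minutes at 37°C, remove the cells, and digest both supernatants with fresh trypsin for about 20 hours. Even that matched digestion may leave the control without FlgM. I will also see whether it follows ribosomal proteins and elongation factor Tu, my lysis markers.

The evidence for this pattern is thin, so if the location becomes important, I will immunoblot pellets and supernatants from both halves.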